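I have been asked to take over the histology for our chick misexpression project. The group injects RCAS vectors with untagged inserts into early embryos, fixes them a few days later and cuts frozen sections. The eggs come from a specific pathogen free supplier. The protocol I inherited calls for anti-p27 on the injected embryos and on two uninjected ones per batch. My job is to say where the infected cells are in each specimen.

I should map infection by the vector's subgroup-specific envelope, gp85, and stop scoring it from p27. Nearly all chickens carry endogenous proviruses, and some make Gag proteins such as p27 despite the flock's certification. The staining can form broad domains or tiny clone-like columns. It also varies within a flock, so two clean embryos tell me little about a third. Adding p19 would show the same cells, and genomic PCR would be positive in almost every embryo.

First, I will look up each vector's subgroup. The common ones are A to D, while the endogenous loci are E. Envelope detection would not work for an E vector.

Second, I will obtain the matching chicken antiserum, which has been sold for A and B. It goes on paraformaldehyde-fixed cryosections overnight at 4°C, starting at 1:5000 for anti-A, followed by fluorescent anti-chicken IgY.

Third, I will titrate it on known infected and uninjected tissue, because the evidence for anti-A is thin and unpublished. I need a secondary-only slide, as embryos contain their own IgY. My best control will be uninjected tissue that stains for Gag, which should show no envelope. To find some, I will stain about every fifth section from several uninjected embryos. If a fraction p is positive, n embryos miss it with probability (1−p)^n, so at one-third prevalence eight miss it about 4% of the time. I will rescreen as flocks turn over, every 30–40 weeks.

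Fourth, if no antiserum is suitable, I will use in situ hybridization against the subgroup-specific regions of gp85. For future constructs I will suggest a tag or reporter, keeping the insert below about 2.5 kb.

Finally, I will draw each map from the envelope signal and test for transgene expression separately, since an infected cell does not necessarily express the insert.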